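Just 50 pg/ml each of three cytokines can strip cells from a serum-free layer of stem-cell-derived brain endothelium, although other vessel cultures routinely get far more. The reason is unknown. I note the broader warning that a borrowed dose can wreck a preparation while the assay goes on producing numbers.

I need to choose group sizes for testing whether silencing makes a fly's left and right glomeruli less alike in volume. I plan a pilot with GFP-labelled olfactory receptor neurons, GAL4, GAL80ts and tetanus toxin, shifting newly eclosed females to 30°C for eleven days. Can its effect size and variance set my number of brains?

My exposure is borrowed too, and it is long, strong and aimed at the cells I'll measure. Beyond their tolerance, cells deteriorate, and that gets entered as a response. For cytokines I should read toxin, and for holes, broken axons. Patchy damage could look like asymmetry, so I might calculate exactly how many brains it takes to detect injury. More replicates would only strengthen the mistake.

Tetanus toxin can harm these axons, most of all in young flies expressing a lot of it. I'll therefore hold adults at 17°C for about eight days and induce for only four at 27.5°C, with inactive-toxin flies alongside. That isn't proven harmless or fully silencing, so I'll inspect axons blind for beads, breaks and loss, and image projection neuron odor responses. I'll take my variance from the mildest condition that blocks output.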